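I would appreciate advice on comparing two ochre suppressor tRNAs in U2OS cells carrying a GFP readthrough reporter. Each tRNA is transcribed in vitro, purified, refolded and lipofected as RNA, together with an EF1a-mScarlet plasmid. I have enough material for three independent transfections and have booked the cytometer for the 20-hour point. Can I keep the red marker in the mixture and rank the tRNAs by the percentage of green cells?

When a suppressor is expressed from a plasmid, the percentage of readthrough-positive cells depends on Pol III output as well as on delivery and decoding. A strong Pol II cassette on that same plasmid can lower the percentage severalfold while the marker looks normal. Your tRNAs, however, arrive as finished RNA. There is no transfected tRNA gene for the EF1a cassette to affect, so you can keep the marker and make the usual comparison.

Give each well the same molar dose of tRNA, the same amount of marker plasmid and the same volume of lipid. Include a nonsuppressing tRNA prepared in the same way to define background, along with single-color controls for compensation. Run both candidates side by side in each of the three transfections.

At 20 hours, gate live singlets and apply one GFP threshold throughout. Subtract the background percentage, then compare the candidates within each transfection, reporting median green intensity alongside. Use mScarlet to flag failed lipofections. The candidate with consistently more green cells is the better performer at that dose.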